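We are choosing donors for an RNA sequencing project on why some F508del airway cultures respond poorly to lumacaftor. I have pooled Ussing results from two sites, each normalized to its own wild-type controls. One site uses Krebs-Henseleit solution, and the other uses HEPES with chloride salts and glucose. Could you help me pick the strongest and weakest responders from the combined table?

Each percentage divides a rescued current that depends on bath phosphate by a wild-type current that does not. Krebs-Henseleit contains phosphate and your HEPES saline has none, so that site's donors could appear less than half as responsive through buffer alone.

Before selecting anyone, remeasure in one shared solution containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ bilaterally, reducing KCl by 4.9 mM and keeping the required apical sodium. Rank donors by vehicle-subtracted, CFTRinh-172-sensitive current relative to wild-type. The evidence is limited, so include matched phosphate-free inserts and avoid rescaling old values.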